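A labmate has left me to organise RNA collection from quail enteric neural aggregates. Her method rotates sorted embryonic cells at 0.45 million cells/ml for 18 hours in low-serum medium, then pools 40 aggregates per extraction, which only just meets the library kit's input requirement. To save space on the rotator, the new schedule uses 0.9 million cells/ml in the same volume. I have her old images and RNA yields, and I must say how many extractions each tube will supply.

Each aggregate is assembled from cells already in the tube, with almost no division. As it matures, neurons move inside and crest cells form a poorly adhesive coat that restricts growth. That sounds like a guarantee of standard size, but beyond roughly 0.5 million cells/ml I should expect smaller aggregates and many more of them. Perhaps numerous clusters start together and exhaust the free cells, though that explanation is untested.

So 40 aggregates will probably no longer supply enough RNA. I need to redefine the pool by the amount of tissue in it.

I will start with a pilot at both densities, counting cells after recovery and matching sort gates, speed and harvest time. The trend has only one laboratory behind it, so I need my own measure of its size.

Next I will tile an entire sample from each condition for totals. From parallel tubes, settled for five minutes, I will take the lowest 20 µl, swirl it in a non-adhesive dish and size at least 50 aggregates with 20× phase contrast. I will decide beforehand what qualifies and list little or loose clumps separately.

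Assuming equal packing, the new pool is 40 × mean(old d³)/mean(new d³), where d is diameter. If diameters were a quarter smaller, for instance, I would need about 95 aggregates.

The count per tube should rise by that same volume ratio, times two for density, times the new-to-old ratio of incorporated fractions. With equal incorporation, my example gives about 4.7 times the aggregates but only twice the extractions. Dividing the new count by 40 would promise too many samples, all underfilled.

Lastly, I will check RNA yield from the enlarged pools across independent preparations. If aggregates shrink without their number more than doubling, I will look for dead or unincorporated cells and lower my estimate.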